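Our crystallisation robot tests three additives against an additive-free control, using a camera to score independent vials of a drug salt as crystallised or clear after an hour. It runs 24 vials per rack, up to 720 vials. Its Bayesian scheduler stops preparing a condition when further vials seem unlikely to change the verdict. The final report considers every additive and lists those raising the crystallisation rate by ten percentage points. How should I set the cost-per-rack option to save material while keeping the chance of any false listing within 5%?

Leave that option until you have set the number of opening racks that contain all four conditions. Your robot is running a multi-arm trial, and its dropping can inflate false listings even if it uses all 720 vials. It probably preserves early flukes, such as an unlucky control, although that explanation is untested.

1. Simulate 720 equally allocated vials. Require adequate power and error comfortably below 5%, or revise the size or margin.
2. Add the scheduler. Using Beta(1 + crystallised, 1 + clear) posteriors, it should continue the conditions whose next rack gives the largest expected gain in the probability that the best list is correct.
3. With useless additives and the total fixed, add opening racks one at a time until at most 5% of runs list anything.
4. Check power, storing every rack's gain and best list in both scenarios.
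5. Replay the runs, stopping when the gain is at most the rack cost divided by the loss from a wrong list. Take the largest ratio meeting both targets, and validate it on fresh simulations.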